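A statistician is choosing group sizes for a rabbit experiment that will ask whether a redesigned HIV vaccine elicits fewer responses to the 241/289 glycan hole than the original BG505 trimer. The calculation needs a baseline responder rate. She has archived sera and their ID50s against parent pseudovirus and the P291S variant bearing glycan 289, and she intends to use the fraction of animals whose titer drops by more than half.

That fraction could overstate the baseline and leave the experiment wrongly sized. To see why, suppose each serum has one dominant specificity. Let H be the fraction targeting the hole and C the fraction targeting C3/V4 that P291S also blocks. The observed rate is approximately H + C, and one sum cannot determine two unknowns. Existing evidence is too slight to supply C, so it must be measured.

Separating the terms requires mutations that the groups experience differently. Hole antibodies are generally hindered by S241N and tolerate most C3/V4 changes. Guinea pig-type C3/V4 antibodies tolerate S241N but need residues 357–360 and glycans 339/392.

Each added probe has its own overlap. S241N can block fusion-peptide antibodies, which makes footprint confirmation necessary. Changes at 357–360 or 396 also impair C3/465 antibodies, which motivates including T465N. Loss there, with 241 and 289 tolerated, supports C3/465 without proving it.

It follows that she should test all three knock-ins individually beside the C3/V4 mutants, scoring loss wherever 100 × mutant ID50 / parent ID50 falls below 50. She should estimate H from the hole pattern, score mixed sera for each response, and calculate group sizes with unresolved sera counted both ways.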